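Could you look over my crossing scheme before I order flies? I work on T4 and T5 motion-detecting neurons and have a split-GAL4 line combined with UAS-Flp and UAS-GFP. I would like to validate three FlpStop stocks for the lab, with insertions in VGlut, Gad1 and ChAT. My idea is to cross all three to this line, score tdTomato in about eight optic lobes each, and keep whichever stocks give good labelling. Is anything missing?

Add nSyb-GAL4 to your order, or you may discard two good stocks. T4 and T5 are cholinergic, so expect ChAT to label most of them and VGlut and Gad1 few or none. The likely, though unproven, reason is that cells which shut down a gene also shut down a UAS reporter within it.

Score the share of green cells that are red in each brain. Alongside, cross VGlut and Gad1 to nSyb-GAL4 with UAS-Flp, expecting a distinct pattern for each. Suspect a stock or cross only if that also stays dark. If ChAT fails, check your driver, Flp and staining.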